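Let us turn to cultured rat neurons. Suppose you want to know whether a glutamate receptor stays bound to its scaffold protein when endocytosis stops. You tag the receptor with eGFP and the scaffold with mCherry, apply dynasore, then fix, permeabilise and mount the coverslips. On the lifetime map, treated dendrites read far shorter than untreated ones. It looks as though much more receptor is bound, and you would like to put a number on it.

Most of us would divide by the lifetime of treated donor-only neurons and subtract from one, but that assumes the photons come from eGFP. Dynasore shines in green and red. It can outlast fixation, detergent, even borohydride and rinses, and fill the mountant. A 2 ns donor can then appear to be near 0.7 ns.

What you measure is roughly (1 − f)τcell + fτdrug, with f the fraction of light from the drug. A dim dendrite has a larger f than a bright one, so your reference carries a different error from your sample.

So begin with bare coverslips, untransfected neurons and donor-only neurons, each processed with drug or vehicle. Look at both channels before masking. Divide the extra counts in treated untransfected neurons by total counts in expressing neurons to get f. Unless the predicted shift is well below your expected effect, use dominant-negative dynamin instead. Evidence for this interference is narrow, so let those blanks decide for neurons.

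Then excite the donor with polarised light. True transfer lowers acceptor anisotropy. If it rises while lifetime falls, suspect the drug.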